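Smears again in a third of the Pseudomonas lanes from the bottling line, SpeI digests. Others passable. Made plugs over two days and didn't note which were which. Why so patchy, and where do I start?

My best bet is Tris-dependent DNA degradation during the run, which is well known in Pseudomonas. Reactive products formed from Tris at the electrode cut the DNA of susceptible strains, so the same isolates smear every time while their neighbours look fine. Start by rerunning fresh digests from your existing plugs with 50 µM thiourea in the running buffer, going to 100 µM if they only partly improve. That is about 3.8 to 7.6 mg per litre, added just before the run. Thiourea is a suspected carcinogen, so weigh it in a hood and collect the waste.

The next candidate is nuclease surviving in one day's plugs through weak lysis. The third is DNA that was already damaged because cultures were old or suspensions sat around. Your merely passable lanes could fit either.

To separate these, take three smearing isolates and one good one. From each, run an untreated slice, a slice incubated in restriction buffer without enzyme, and a SpeI digest, with and without thiourea on separate runs. If thiourea restores the bands, keep using it and forget which day was which. If the untreated slice stays intact but the buffer-only slice smears, there is nuclease in the plug. If untreated slices smear even with thiourea, the DNA was damaged before digestion. If only the digest smears, try more washing and fresh enzyme and buffer.

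For residual nuclease, repeat lysis overnight at 50 to 55 °C with fresh proteinase K in EDTA and sarkosyl, then wash twice in water and four times in TE, for 15 minutes each at 50 °C. Damaged DNA needs new plugs from fresh overnight growth, kept cold in 100 mM EDTA suspension buffer and cast promptly. Wash slimy isolates first, and date the tubes this time.

If thiourea helps but never quite clears the smears, switch to HEPES running buffer at about 4 V/cm with a longer run. Any remaining holdouts are better sequenced.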